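Dear student,

What must a control keep if it is to tell you anything? Fly researchers who overexpress a protein in clock cells may see activity move between day and night. Unrelated proteins can move it too, possibly through the burden of making them. The parent flies lack that burden and so cannot expose it.

Malaria researchers test gene-activating domains by joining them to TetR, a DNA-binding protein. TetR can switch on the reporter unaided, nobody knows how. A drug that lifts the entire fusion off DNA therefore exaggerates the domain's role. Both controls needed to keep everything except the feature in question. Now consider your plan.

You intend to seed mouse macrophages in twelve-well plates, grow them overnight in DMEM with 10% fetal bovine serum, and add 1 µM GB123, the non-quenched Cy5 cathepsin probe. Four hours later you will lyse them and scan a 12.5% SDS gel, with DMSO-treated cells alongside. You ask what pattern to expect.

Your DMSO well drops the complete molecule, and whenever we do that, its ordinary physical effects get booked to its cleverest feature. Your warhead stands where the test domain or the protein's identity stood. Dye and scaffold come along like TetR or the expression burden. Reading every new band as protease would overestimate activity.

Expect a blank DMSO lane, cathepsins B and L around 24–35 kDa, and a strong band near 66 kDa. That last is serum albumin, which these probes label without their warhead. You couldn't have deduced that the signal survives SDS-PAGE, and the reason is unknown. With quenched GB119 it is only weak.

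Please add the inactive amide GB125, also at 1 µM for four hours. Expect the strong upper band there as well, and don't take it for swapped tubes. Also pretreat a GB123 well for an hour with 50 µM JPM-OEt, which should remove most cathepsin signal and spare albumin. Quantify only bands that this inhibitor suppresses and the amide doesn't label.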